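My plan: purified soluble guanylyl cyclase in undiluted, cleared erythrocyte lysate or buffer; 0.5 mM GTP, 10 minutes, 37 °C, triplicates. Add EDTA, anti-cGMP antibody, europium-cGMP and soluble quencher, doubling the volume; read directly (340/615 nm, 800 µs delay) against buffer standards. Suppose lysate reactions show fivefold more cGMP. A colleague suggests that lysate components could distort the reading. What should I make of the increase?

The increase is probably an optical artefact of haemoglobin and should not be read as cyclase activation.

In this assay, cGMP displaces europium-cGMP from the antibody and exposes it to the quencher, so less light is scored as more cGMP. Undiluted lysate still contains millimolar haem after twofold dilution, giving an absorbance at 340 nm of very roughly ten or more per millimetre. Most of the tracer will never be excited, and buffer standards will convert that dimness into extra cGMP. The 800 µs delay removes short-lived background fluorescence but cannot restore absorbed light. Haemoglobin also scavenges NO, which would oppose the enzyme's usual activation.

To confirm this, read lysate stopped with EDTA before adding enzyme. It should show high apparent cGMP without any reaction. To measure real activity, remove haemoglobin from stopped reactions by ultrafiltration, or by acid precipitation and neutralisation. Process buffer reactions and standards identically, include lysate without added enzyme, and check recovery of a known cGMP spike. Only a difference surviving that cleanup counts as extra cGMP.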